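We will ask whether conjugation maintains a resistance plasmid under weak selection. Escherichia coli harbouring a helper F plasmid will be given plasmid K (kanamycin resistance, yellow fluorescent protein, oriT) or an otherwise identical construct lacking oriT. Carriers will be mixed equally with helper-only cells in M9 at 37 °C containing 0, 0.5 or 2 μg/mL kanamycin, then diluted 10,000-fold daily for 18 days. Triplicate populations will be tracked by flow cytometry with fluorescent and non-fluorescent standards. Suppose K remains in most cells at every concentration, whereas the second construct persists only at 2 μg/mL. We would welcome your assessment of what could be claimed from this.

Flow cytometry reports the fraction of cells containing yellow fluorescent protein, which stands in for plasmid carriage. Protein lingering after plasmid loss could give false positives, but a 10,000-fold dilution allows about 13 generations daily, so inherited fluorescence disappears quickly. Both constructs also share the reporter, making a detection artefact an unlikely explanation for their different fates.

Without any transfer, K should behave like the construct lacking oriT, declining through cost and segregational loss unless kanamycin compensates. Instead, it goes from half the population to a majority even without antibiotic. The alternative is that oriT improves inheritance or host fitness independently of transfer. Better inheritance alone could not raise carriers above their starting share, so this short sequence would have to turn a disfavoured plasmid into a beneficial one. That is unlikely, as is compensatory mutation repeatedly rescuing only K across populations.

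Because the recipients also carry F, surface and entry exclusion could reduce mating. Exclusion is incomplete, however, and dense cultures provide many contacts. It would work against the observed difference and could not generate it. Transfer only needs to outweigh the plasmid's cost and loss.

The result therefore supports the claim that oriT-dependent conjugative mobilisation maintains K over 18 days, or about 240 generations, at 0 and 0.5 μg/mL kanamycin, where vertical inheritance and selection are insufficient. At 2 μg/mL, selection suffices without transfer, placing the threshold for the non-mobilisable construct between 0.5 and 2 μg/mL. Persistence at zero shows that K needs no antibiotic selection at all. The claim applies to this host and culture regime, with helper functions available throughout the population. A short mating with marked recipients would add a transfer rate, but the matched comparison already supports the conclusion.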